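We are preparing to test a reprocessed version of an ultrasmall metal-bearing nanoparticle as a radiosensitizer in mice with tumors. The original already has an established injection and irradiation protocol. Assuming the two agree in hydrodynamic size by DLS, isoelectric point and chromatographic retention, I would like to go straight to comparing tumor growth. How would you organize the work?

Put a blood and tumor time course ahead of the growth experiment. Agreement on those properties does not establish agreement in an animal. Metal-exchanged polysiloxane particles can show it and nevertheless clear more slowly from mouse blood, occupying the tumor for a day although the original is gone in hours. Assume your version needs its own schedule.

First, inject each material intravenously at an identical mass dose. Allow three mice per material for each harvest, at 1 hour, 4 hours, 24 hours and 7 days, and include uninjected controls.

Next, weigh blood, tumor and the main organs, digest them by microwave in 69% nitric acid, and quantify the particle's metals with ICP-MS. This exposes a kinetic change regardless of what produced it.

Finally, read the interval from the new curves, remembering that metal boosts dose in any tissue in the field. If the tumor empties rapidly, treat at its maximum, beginning with 30 minutes. Otherwise, wait until the blood is clear and the tumor still rich in metal, beginning with 24 hours.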